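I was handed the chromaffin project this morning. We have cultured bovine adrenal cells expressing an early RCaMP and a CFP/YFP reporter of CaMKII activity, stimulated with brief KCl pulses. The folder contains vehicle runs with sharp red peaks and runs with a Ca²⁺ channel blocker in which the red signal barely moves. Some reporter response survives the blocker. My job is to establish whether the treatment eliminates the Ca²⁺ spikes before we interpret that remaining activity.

That leftover response bothers me. CaMKII depends on Ca²⁺, so I should question what the red channel can detect.

Occupancy at concentration C is approximately Cⁿ/(Kdⁿ + Cⁿ). Taking n as 2, a hypothetical rise from 50 to 150 nM uses about 2% of the range of an RCaMP with a Kd of 1 μM. It uses 40% for YC-Nano50, with its Kd of about 50 nM. I could easily lose the first signal in noise. A bright ionomycin response would not reassure me, since it only tests a huge rise.

So the essential addition is YC-Nano50, and I will arrange the work this way.

1. I will keep one set of cells with the CaMKII reporter and RCaMP.
2. From the same preparation, I will make sister dishes with YC-Nano50 and RCaMP. The CaMKII reporter stays out because I could not separate two CFP/YFP signals.
3. Both sets will get identical KCl pulses, with and without blocker, plus buffer-only exchanges. The blocker goes in before the first pulse and back in with every wash.
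4. I will subtract background, normalize yellow/cyan ratio and red intensity to baseline, and confirm that both Ca²⁺ indicators follow every drug-free pulse.
5. I will score both conditions from YC-Nano50, accepting only reversible rises that are timed to the pulses and exceed the buffer responses.

If YC-Nano50 alone responds, I will write that spikes persist but escape RCaMP, as measured in parallel cells. If neither responds, I need to exclude saturation at rest by checking that high Ca²⁺ can still raise the ratio. Only then can I write "no detectable spikes."

I don't know how these cells will behave, so my controls must establish that the pairing works. Matching YC-Nano50 peaks would not prove matching amplitudes, because it saturates and buffers Ca²⁺. I will keep RCaMP for distinguishing the larger rises.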